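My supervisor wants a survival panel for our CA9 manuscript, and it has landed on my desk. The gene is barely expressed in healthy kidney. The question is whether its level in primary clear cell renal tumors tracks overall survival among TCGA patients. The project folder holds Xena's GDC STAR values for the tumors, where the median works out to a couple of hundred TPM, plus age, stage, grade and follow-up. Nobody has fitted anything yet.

Is this one matrix enough? I would doubt it if the gene sat around 1 TPM or lower in the samples being modeled. Down there, a patient's value rests on few reads, and different annotations or assignment rules can shuffle the ranking enough to alter a survival result. That would send me off to get a separately processed version and fit matching models.

But CA9 is scarce in healthy kidney, and no healthy kidney enters my model. These tumors have a median of a couple of hundred TPM. Moving a few reads in or out won't appreciably change where a typical patient falls, so I'll do the ordinary analysis with the file I have.

I'll keep one primary tumor per patient and join the clinical records. The values are already log2(TPM + 1), so I only need to subtract the mean and divide by the standard deviation. Expression goes into a Cox model as a continuous term alongside age, stage and grade, and I'll check proportional hazards. The panel will show one hazard ratio per standard deviation with its interval, and the legend will name the pipeline and release.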